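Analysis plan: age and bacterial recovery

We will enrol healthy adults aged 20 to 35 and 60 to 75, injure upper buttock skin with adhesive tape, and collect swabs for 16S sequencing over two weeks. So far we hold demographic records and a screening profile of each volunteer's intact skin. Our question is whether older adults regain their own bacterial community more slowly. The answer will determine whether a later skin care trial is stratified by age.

The age comparison depends on valid references for each participant. Screening profiles are insufficient, since recovering communities tend to move from a surface-like composition towards that of the deeper stratum corneum. Fresh wounds are also unsuitable, because about 15 strips leave no detectable bacterial DNA. We would be comparing the groups' distances from contaminants. We will therefore set reference depth independently of injury depth.

1. We will pilot our tape and pressure in both age groups, measuring 16S load by qPCR at 0, 5, 10 and 15 strips. The deepest level consistently exceeding blanks in both, expected to be about 10, will be the deep reference. This check is essential because the supporting evidence is limited and other laboratories report mixed findings.

2. On day 0, three separate 2 cm² patches on the left buttock will receive 0, 5 and 10 strips, subject to the pilot. Each will be sampled once, straight away, with about 50 firm strokes of a moistened swab.

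3. That same day, four unswabbed patches on the right buttock will receive 15 strips each.

4. On days 1, 3, 7 and 14, we will sample one unused wound, so that earlier swabbing cannot have removed or mixed its bacteria. An intact patch sampled at each visit will estimate natural drift.

5. Air-exposed swabs will accompany every batch, and only baselines exceeding them will be accepted. Any pre-amplification will be checked for distortion of composition.

6. We will compute weighted UniFrac distances from each follow-up to that participant's surface and deep references. References will not be pooled, because people differ more than depths do.

7. We will model each distance against age group, day and their interaction, with a random intercept per participant, and report both trajectories. Remaining distance from the surface on day 14 will not count as failed recovery, since that return may take longer.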